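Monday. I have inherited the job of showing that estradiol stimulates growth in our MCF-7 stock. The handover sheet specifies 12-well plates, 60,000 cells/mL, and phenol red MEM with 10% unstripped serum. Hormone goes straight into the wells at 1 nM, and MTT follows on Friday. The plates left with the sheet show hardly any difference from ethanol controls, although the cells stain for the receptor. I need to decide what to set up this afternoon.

I will seed near 10,000 cells/mL and completely replace the medium tomorrow and every day afterward, using fresh, warm medium premixed with 1 nM estradiol or matched ethanol. Crowded cells left in old medium accumulate secreted factors that encourage growth and mute the hormone's effect. That is likelier than saturation by the few picomolar estradiol from serum. Spiking again, dosing higher or adding volume would remove none of those factors. I don't know how much our stock will gain, so I will keep an unchanged plate alongside, with its own vehicle wells.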